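A soil bacterium that yields no extra mutants after heavy ultraviolet exposure is easily written off as lacking error-prone polymerases. Yet a much smaller dose may induce mutants strongly. The heavy dose probably kills too many cells, and mutants must survive to be counted.

A water-attracting polymer coating on an implant can be misjudged too. Grown thick, it may provoke more scarring than no coating, probably through roughness, although a very short layer prevents scars. Each time, overdoing the treatment hides what it can achieve.

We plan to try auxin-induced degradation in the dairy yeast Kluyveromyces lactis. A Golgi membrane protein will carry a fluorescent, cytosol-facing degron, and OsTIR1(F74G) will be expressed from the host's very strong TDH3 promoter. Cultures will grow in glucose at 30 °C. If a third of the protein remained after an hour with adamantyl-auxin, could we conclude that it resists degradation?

Only one intensity is being tried, and it is near the top of the range, where output may already be falling.

- Receptor level matches ultraviolet dose and coating thickness.
- Target removal matches mutant yield and scar prevention.
- "This protein resists degradation" matches "this bacterium cannot respond".

A usable target might therefore be abandoned. The resemblance implies no shared mechanism, so for this species it is only a suspicion.

In Saccharomyces cerevisiae, TDH3-driven receptor can leave more target, and cause more untreated loss, than the moderate ADH1 promoter, which removes over 95% of proteins such as Vph1 in an hour. Before concluding anything, compare weak and moderate promoters with yours. Sample from 0 to 120 minutes, include a receptor-free strain to reveal untreated loss, and keep the promoter that leaves least target with an acceptable starting level.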